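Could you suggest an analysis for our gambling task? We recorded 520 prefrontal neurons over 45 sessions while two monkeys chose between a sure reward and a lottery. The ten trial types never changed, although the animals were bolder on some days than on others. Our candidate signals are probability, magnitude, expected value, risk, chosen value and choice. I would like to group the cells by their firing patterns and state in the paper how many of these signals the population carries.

Treat "how many" and "which" as separate analyses. Matching clusters to variables ranks sets usefully, but its top score tends to favour too few. Expected value correlates with probability and magnitude, and shifting risk attitudes blur chosen value, so real groups can fuse.

1. Obtain the count by regression, adding variables while each explains at least another 5% of responses.
2. Pool sessions with similar risk attitudes. Centre and unit-normalise the trial-type means and candidates, and mirror the responses to allow either sign.
3. Run spherical k-means at several cluster counts, checking against category-free simulations that clusters exist.
4. For each candidate subset, label responses by their nearest signed variable, using cosine similarity. Score agreement with the clusters by adjusted mutual information (AMI), which discounts chance overlap.
5. Report the winner at every size, highlighting the size that regression supports.

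Describe the AMI peak as a conservative count. The shortfall is not well established, so simulate known variables with your correlations, noise and daily variation, and see how many you recover.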